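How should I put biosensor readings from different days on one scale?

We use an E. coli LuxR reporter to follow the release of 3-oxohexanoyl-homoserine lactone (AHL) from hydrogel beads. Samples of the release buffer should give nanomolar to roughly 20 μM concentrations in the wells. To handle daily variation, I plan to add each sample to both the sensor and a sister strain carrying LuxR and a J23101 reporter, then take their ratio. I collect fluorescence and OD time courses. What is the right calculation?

Give your reference strain buffer from AHL-free beads, and use that one denominator for every sample on the plate. Although J23101 is called constitutive, LuxR with AHL can repress it. The loss is smaller at nanomolar doses but could reach roughly three quarters at the top of your range. Your richest samples would then read about four times too high, distorting the release profile.

1. Check that sensor and reference share the backbone, reporter, ribosome binding site and promoter–reporter junction.
2. Keep the same LuxR cassette in the same position in both. Its burden alone can cost about half the output on a medium-copy plasmid, though much less on a low-copy one.
3. Add samples to the sensor and an equal volume of blank buffer to the reference. If the reference must receive real samples, use a version without LuxR and measure the cassette's burden separately.
4. Subtract backgrounds from fluorescence F and OD, then average S = (dF/dt)/OD over exponential growth.
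5. Calculate Relative Promoter Units as S(sensor with sample)/S(reference with blank buffer). Treat your AHL calibration standards the same way, and report the reference's LuxR and AHL status.

The evidence for this repression is narrow and its mechanism is unknown, so check your own strain instead of borrowing a correction factor. Grow J23101 reporters with and without LuxR, each with and without your highest AHL concentration. In the LuxR strain, the fraction lost is r = 1 − S(with AHL)/S(without AHL), and your original plan would inflate readings by 1/(1 − r).

Run a PlacIQ reporter alongside. If it stays steady and J23101 drops only with both components, the repression is specific. If both fall, suspect a global effect. Healthy growth excludes neither repression nor burden. Finally, check the promoter driving luxR in the same way if it is J23101, J23102 or J23104, since all three are susceptible.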